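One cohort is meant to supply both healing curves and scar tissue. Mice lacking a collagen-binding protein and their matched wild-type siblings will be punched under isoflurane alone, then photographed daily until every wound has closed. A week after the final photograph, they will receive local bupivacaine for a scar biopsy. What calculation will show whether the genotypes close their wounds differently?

Compare the genotypes' curves directly. Each photograph records starting area multiplied by the fraction still open, so dividing by day 0 area isolates closure. That fraction reflects genotype plus anything acting during healing.

Bupivacaine injected at wounding slows early closure in mice and can obscure a genotype gap. Labs' findings vary, so such protocols call for omitting it and checking it against saline. Here it arrives after every measurement and contributes nothing.

Proceed as planned, comparing area under the normalised curves over days 0–5 and the whole course.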